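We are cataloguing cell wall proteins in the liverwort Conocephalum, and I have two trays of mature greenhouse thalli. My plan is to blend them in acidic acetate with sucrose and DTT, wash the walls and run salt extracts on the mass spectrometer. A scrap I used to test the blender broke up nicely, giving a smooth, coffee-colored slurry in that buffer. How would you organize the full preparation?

That coffee color suggests phenolic oxidation, which can compromise protein recovery and identification. DTT is probably too sluggish in acid, and you should not count on a desalting column to clear the products.

Start with intact thalli and buffer already containing 10 mM TCEP, an acid-tolerant phosphine reductant, plus 20 mM DTT and roughly 1% polyvinylpolypyrrolidone. Add the reductants fresh and correct the pH to 4.6.

Support for this recipe comes only from Marchantia, so first split a small harvest, omitting TCEP from half. Scale up if it gives paler extracts with distinct SDS-PAGE bands.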